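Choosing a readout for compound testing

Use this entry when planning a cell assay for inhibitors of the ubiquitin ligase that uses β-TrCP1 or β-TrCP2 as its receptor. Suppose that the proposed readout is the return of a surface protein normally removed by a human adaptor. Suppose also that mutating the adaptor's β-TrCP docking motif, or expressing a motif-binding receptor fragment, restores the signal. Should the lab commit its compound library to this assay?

1. Hold the library until the cells' own ligase is tested. Both controls show only motif dependence, and a readout that doesn't need the ligase could miss real inhibitors.
2. Compare wild-type adaptor, mutant and empty vector under control, single and double β-TrCP knockdown. Verify protein depletion and failure of a known ligase-dependent process. Divide by each condition's empty-vector signal, since baselines can move.
3. If wild type falls to mutant level, rescue with siRNA-resistant receptor to confirm dependence.
4. Do not reject the assay because activity persists. HIV-1 Vpu's antagonism of tetherin withstands double siRNA in 293T cells, but drops to near mutant level with double knockout in 293FT cells. Outcomes are inconsistent between labs, and our adaptor may behave differently, so check the screening line itself.
5. When activity persists, try double knockout with receptor add-back first. Include the mutant, which reveals how much activity is unrelated to the motif.
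6. Commit the library if losing the receptor eliminates wild type's advantage and replacing it restores that advantage. Otherwise, choose another readout.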